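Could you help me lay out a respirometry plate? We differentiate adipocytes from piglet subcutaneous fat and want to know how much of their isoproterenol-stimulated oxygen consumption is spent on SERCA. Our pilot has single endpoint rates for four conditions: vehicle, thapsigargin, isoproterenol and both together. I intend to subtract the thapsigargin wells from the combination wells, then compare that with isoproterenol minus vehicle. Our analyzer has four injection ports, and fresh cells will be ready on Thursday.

Record the same wells before thapsigargin (B), after it (D) and at the isoproterenol peak (P), and measure the response from B. Thapsigargin can increase resting respiration while leaving the peak untouched. Your subtraction assumes that the two effects add, so it could count that entire increase as inhibition.

Use medium with glucose and 2% fatty-acid-free albumin. After the untreated readings, inject 5 μM thapsigargin or vehicle and read every six minutes for about an hour. Add 100 nM isoproterenol and follow the peak, then add oligomycin to test ATP linkage, and finally antimycin A.

With group means, the sensitive fraction is 1 − (P − B)drug / (P − B)vehicle. A reduced P − D with an intact P − B does not show dependence. If P − B drops, rule out toxicity and confirm with SERCA2 knockdown. If the peak holds, check for a respiratory ceiling with FCCP in parallel wells.

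The evidence for this shift is limited and comes from mouse cells, so inspect D − B to learn what your pig cells do.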